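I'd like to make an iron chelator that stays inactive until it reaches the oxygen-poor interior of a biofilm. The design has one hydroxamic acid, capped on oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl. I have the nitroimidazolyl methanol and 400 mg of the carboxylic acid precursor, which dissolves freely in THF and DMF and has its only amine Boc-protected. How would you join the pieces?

Poor solubility often hampers chelator synthesis, but your precursor dissolves in both solvents you will need.

The real choice is the order of assembly. Each order commits you to a different intermediate, and the one promising perfect selectivity is of little use if its intermediate falls apart. You could guarantee oxygen attachment by turning your alcohol into the O-substituted hydroxylamine and coupling it. That particular hydroxylamine is unstable, though, for reasons nobody has established, and you would risk both starting materials for little product.

Put the cap on after making the hydroxamic acid. Activate your acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour, then stir with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Separately convert the alcohol to its chloride, a potent alkylator. Treat the hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes and add the chloride, using 1.0–1.1 equivalents of each. Allow 18 hours at room temperature, and never heat it, because thermal runaway is possible. The usual 70–85% of O-alkyl product refers to a cinnamic scaffold, so try a small portion of yours first.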